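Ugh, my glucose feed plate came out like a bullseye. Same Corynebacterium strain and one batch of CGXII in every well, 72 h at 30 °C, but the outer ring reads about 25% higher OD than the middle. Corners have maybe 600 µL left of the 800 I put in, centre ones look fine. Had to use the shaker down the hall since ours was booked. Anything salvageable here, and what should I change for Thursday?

Much of it should be salvageable, because this looks like evaporation. Dropping from 800 to 600 µL concentrates cells by a third, enough to explain your bullseye. That shaker probably isn't humidified.

Use the inner wells as they are. For the rest, multiply OD by remaining volume over 800, but treat the results as approximate, since drying can also alter glucose release.

For Thursday, book a shaker with 80% humidity or more and use a low-evaporation, gas-permeable cover. If you're stuck down the hall, add a secured water tray, fill the outer ring with sterile water and keep cultures inside it. Weigh the plate at the start and after 24 hours. Losing more than about 3% of the liquid a day means it's still too dry.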